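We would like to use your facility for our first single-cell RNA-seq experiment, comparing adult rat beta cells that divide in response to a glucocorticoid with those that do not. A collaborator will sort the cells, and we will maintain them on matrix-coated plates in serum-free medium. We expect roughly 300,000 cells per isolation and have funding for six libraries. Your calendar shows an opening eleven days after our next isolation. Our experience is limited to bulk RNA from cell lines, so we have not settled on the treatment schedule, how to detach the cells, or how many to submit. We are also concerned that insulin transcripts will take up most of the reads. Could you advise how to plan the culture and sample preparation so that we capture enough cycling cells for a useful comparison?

Take the day 11 opening, but start the glucocorticoid the day after plating, and no later than day 3. In serum-free culture, these cells can lose their response by day 6 while remaining viable, whereas early, continuous treatment keeps recruiting cells into division for about two weeks.

Use your six libraries for vehicle and glucocorticoid from three independent isolations. Dividing and nondividing cells can then be compared within each treated sample.

Plate about 100,000 cells per condition in 10 mM glucose with 0.5% BSA. Give 1 µM methylprednisolone from day 1 until harvest, refreshed every two days. Ideally, pilot this schedule first with Ki67 staining on day 11. Sequencing identifies cells cycling at harvest, so cumulative EdU would overestimate your yield.

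Detach with Accutase for 5 to 10 minutes at 37°C, keeping the medium and rinses because mitotic cells lift easily. Strain and submit at least 30,000 cells on ice, at about 1,000 per µL in PBS with 0.04% BSA, above 85% viability. Rehearse this on spare cells.

Aim to recover 10,000 per library, which gives 300 cycling cells if 3% are cycling. Below about 1%, consider enriching by DNA content with a live Hoechst sort, pooling isolations as needed.

Insulin will take a substantial share of reads, but cell cycle genes should remain detectable at around 50,000 reads per cell. Sequence deeper if necessary, and correct for ambient insulin RNA during analysis.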